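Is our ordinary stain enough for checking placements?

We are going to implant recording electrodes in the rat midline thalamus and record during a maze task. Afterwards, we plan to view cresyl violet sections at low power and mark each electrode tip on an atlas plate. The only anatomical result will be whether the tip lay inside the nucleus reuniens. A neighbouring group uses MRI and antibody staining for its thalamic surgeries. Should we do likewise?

Cresyl violet stains both neurons and glia, and it shows tracks and anatomical landmarks well even though the edge of an excitotoxic lesion looks diffuse. That edge matters when someone measures NMDA damage in the midline thalamus, where low-power tracing gives about half the volume obtained with NeuN. Such projects use a one-hour T2 scan to catch failed infusions and NeuN for final size, checking both in-house because labs report different results.

You only need the position of an electrode tip. You have no NMDA infusion to screen and no boundary of neuronal loss to measure, so neither concern applies.

Cut serial coronal sections through the implant site and keep them in order. Stain them, follow each track across neighbouring sections to its deepest point, and match that level to the atlas using the third ventricle and nearby fibre tracts. Have someone who hasn't seen the recordings score each tip as inside or outside reuniens, using a rule agreed beforehand. Use cresyl violet as you planned.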